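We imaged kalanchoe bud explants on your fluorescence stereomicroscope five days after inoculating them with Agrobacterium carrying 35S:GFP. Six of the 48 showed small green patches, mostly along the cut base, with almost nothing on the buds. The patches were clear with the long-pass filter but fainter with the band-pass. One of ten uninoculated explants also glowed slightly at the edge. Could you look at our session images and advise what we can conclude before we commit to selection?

I can't see your session images here, but your description suggests wound autofluorescence, possibly with a little real GFP. It doesn't yet show transformation: six of 48 is much the same as one of ten controls, and damaged tissue often looks brighter through a long-pass filter. GFP usually stands out more clearly with the band-pass.

I'd move them onto selection with timentin now, keeping the six separate, and check the following:

1. Reimage the six beside the glowing control at identical band-pass exposure and gain, with a known GFP plant if available.
2. Switch to an RFP filter. Wounded tissue often glows there too, whereas GFP shouldn't.
3. Zoom in. Free GFP fills the cytoplasm and nuclei of living cells, while autofluorescence follows walls and browning. A surface film could be Agrobacterium if your GFP lacks an intron.
4. Look again in two to three weeks. Expression at five days can be transient, so expanding green sectors are better evidence, followed by PCR on new shoots.

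Even real GFP at the base only helps if shoots regenerate there, and existing buds will probably give escapes or chimeras. I'd therefore start a backup batch, nicking the buds and adding 100 to 200 µM acetosyringone, or using leaf pieces if your kalanchoe regenerates from them. If the buds stay healthy but negative, try six days of co-cultivation beside your usual timing, on barely damp filter paper without agar to limit overgrowth. Impatiens bud clusters can need that long, but kalanchoe may not, so compare GFP on the same day after inoculation.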